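How can something be active and still test negative?

Young brain organoids convert the thyroid hormone T4 into T3, yet their medium may contain no detectable product. To appear there, T3 must survive and leave the cells, which possibly retain or destroy it. Assaying disrupted tissue reveals the enzyme.

T cells can kill a tumour without measurably multiplying, possibly because division needs additional stimulation. A multiplication screen therefore discards useful receptors. In each case, detection has a condition that the activity itself lacks.

**Exercise**

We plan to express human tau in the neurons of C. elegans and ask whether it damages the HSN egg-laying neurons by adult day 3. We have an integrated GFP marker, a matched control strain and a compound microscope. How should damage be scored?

**Solution**

The customary choice, counting beaded or vanished neurons, makes breakdown a condition of detection, like hormone release or T cell division. Injured cells that stay whole would be missed, and tau might be wrongly cleared.

Worms expressing APOE4 suggest where to look. Their proximal HSN axons become kinked, hooked or elongated during adulthood, despite resembling guidance mistakes, and this tracks egg-laying failure. Breakdown can track it too, with unexplained inconsistency. Whether tau behaves similarly needs testing.

Sterilize all imaging groups with FUdR from mid-to-late L4. Accept axons running directly ventrally, or anteriorly with one ventral turn. Count extra right-angle turns, atypical diagonal stretches and anterior hooks as abnormal, and image L4 and day 1 animals to establish onset. Record breakdown separately, confirming losses without relying on GFP. Trust either score only if it follows internal hatching in unsterilized siblings.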